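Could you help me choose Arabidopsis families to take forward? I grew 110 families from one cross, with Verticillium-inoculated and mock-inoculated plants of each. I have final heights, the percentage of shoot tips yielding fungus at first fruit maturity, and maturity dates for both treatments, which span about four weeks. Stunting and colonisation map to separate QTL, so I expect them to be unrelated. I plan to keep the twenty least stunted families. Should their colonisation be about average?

Stunting and colonisation can both track development time, so they can correlate despite having separate QTL. Slow families can be more stunted yet less colonised. With your four-week spread, I would expect your twenty to be somewhat more colonised than average. The evidence for that direction is narrow, so check it in your cross.

For each family, take D as days to maturity in the mock plants, since infection distorts timing. Let H be mean inoculated height divided by mean mock height, and C the percentage of colonised tips.

The key calculation is r(H,D) × r(C,D), the correlation expected through development alone. If both terms are moderately negative, expect a loose positive relationship of roughly 0.3. Compare that with your observed r(H,C), then find what remains:

[r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)].

Bootstrap families for an interval. A narrow interval around zero means development could explain the association, without proving cause.

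Choose families on both H and C, compare their QTL with those for D, and repeat in another season with shared reference lines, analysing each run separately.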